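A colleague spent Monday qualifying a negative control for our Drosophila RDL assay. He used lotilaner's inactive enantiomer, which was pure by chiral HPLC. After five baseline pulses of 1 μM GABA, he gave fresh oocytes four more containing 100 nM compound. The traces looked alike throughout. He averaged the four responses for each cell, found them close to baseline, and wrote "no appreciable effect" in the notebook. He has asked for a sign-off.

His conclusion is sound, and the average is a fair summary.

Averaging causes trouble when a compound changes the direction of its effect between pulses. Active lotilaner does this when it arrives with low GABA on unexposed fly RDL. Its first peak is around 130% of control and later peaks are around 70%, so a mean over the early responses can make an active drug look nearly inert.

He applied the inactive enantiomer, however, and its chiral purity had been checked. That compound is expected neither to potentiate nor to block appreciably at this concentration, which agrees with his unchanging traces. There are no opposing effects for the mean to conceal.

He can finish in the ordinary way by calculating 100 × mean test peak / last baseline peak for each oocyte and reporting the mean and spread across cells. Values within about 10% of baseline are acceptable for this control. The entry should include the lot number and chromatogram, and the approval should specify 100 nM, because trace active material matters more at high doses.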